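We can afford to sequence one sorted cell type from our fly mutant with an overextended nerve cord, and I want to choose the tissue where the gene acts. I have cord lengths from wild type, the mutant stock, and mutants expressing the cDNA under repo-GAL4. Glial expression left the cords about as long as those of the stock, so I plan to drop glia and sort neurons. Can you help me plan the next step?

Keep glia in contention until you have done one more cross. The repo-GAL4 insertion disrupts a glial differentiation gene and can itself lengthen mutant cords, so matching your stock could conceal considerable rescue. This is not established across backgrounds, so test yours.

Measure mutants carrying only the driver alongside your cDNA-expressing mutants, matching the driver chromosome and reporter. Subtract the expressing mean from the driver-only mean and calculate a confidence interval. Clear shortening keeps glia a candidate, pending an independent driver. A tight interval around zero favors testing neuronal rescue before you pay for sequencing.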